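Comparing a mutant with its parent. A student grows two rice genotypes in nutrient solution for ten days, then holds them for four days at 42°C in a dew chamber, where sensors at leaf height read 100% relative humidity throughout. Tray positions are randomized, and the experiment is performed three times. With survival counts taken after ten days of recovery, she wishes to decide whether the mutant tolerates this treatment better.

Calculate percentage survival for each genotype and compare the two, treating each independent run as a replicate. Such comparisons need more care when seedlings spend days in hot, unsaturated air. There, shoots can dry fatally despite submerged roots, and a line that conserves water may appear resistant to heat itself. This chamber, however, stayed saturated, leaving almost no evaporative demand. The student therefore needs no additional humidity treatment to answer her question. She can report a consistent survival advantage as greater heat tolerance under these conditions.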